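An electrophysiologist would naturally assume that fresh medium and thorough pipetting give healthy single cells. With the engineered human line BeHAPe, they give blistered membranes that seal poorly to an electrode, probably owing to an off-target mutation. The general point is that a step meant to help can change live cells, and the result then reflects your preparation.

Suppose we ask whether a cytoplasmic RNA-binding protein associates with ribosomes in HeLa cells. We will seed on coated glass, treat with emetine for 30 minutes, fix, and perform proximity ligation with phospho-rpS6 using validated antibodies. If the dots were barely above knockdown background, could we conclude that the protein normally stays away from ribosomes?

Again we have a helpful step applied while the cells can still be changed by it. Emetine corresponds to the pipetting, and missing dots to failed seals, although the mechanisms need not match. Emetine can lower this kind of signal while raising phospho-eIF2α, which indicates arrested initiation. It probably disturbs the state on which the association depends. The evidence is limited to one protein, but we might be dismissing a real partner.

So we could not draw that conclusion. Even an irreversible block need not trap a regulator, nor does an hour of cycloheximide at 200 µg/ml. Repeat with vehicle alone and with 100 µg/ml cycloheximide for 15 minutes at 37 °C, fixing promptly. Blot parallel cultures to confirm that the mild treatment leaves eIF2α phosphorylation at baseline. If emetine hid the association, dots should appear in both new arms.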